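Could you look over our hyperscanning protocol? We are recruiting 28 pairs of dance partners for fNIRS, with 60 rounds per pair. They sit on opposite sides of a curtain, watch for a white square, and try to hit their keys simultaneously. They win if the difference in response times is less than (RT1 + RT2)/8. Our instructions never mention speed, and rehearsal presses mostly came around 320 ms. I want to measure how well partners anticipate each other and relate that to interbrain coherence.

Leaving speed out of the instructions is what most people try, but it keeps the shortcut open. At 320 ms your margin is 80 ms, which strangers reacting independently could usually meet.

I would shrink that margin smoothly. Express each RT in seconds from the square's onset, then take A = (exp(RT) − 1)/2.5 when RT is below 1.6 s and A = RT otherwise. Score wins as |RT1 − RT2| < (A1 + A2)/8, retaining raw times on the left so the penalty survives.

Tell your dancers, "Think about your timing before each round. Pressing quickly makes this harder." Keep the calculation and breakpoint to yourself. Add a 5 s planning pause, a 6 s deadline, and penalties for premature or absent presses.

Support is modest and labs report mixed outcomes, so pilot racers against coordinators, tightening the fast margins if racers keep up. Real partners should also outscore artificial pairings. For coherence, subtract those pairings' values and choose your band from the spectrum averaged across all conditions, since longer rounds shift the task frequency. Do not assume coherence will increase.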